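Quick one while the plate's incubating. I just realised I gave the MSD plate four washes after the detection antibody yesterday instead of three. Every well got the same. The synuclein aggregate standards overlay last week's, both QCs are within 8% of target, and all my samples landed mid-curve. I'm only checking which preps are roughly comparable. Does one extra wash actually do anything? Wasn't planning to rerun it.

One extra wash does very little, and there's no need to rerun it. The first washes remove nearly all the free detection antibody, so a fourth might trim the background slightly or remove a trace of bound antibody. Aggregates tend to be held tightly because they offer many binding sites, and a brief rinse gives them little time to come off.

Your own plate already answers the question in three ways:

1. Every well got the same treatment, so any small loss applied to the standards as well as the samples and is largely absorbed by the curve.

2. The standards overlay last week's and both QCs are within 8% of target, so the assay performed as usual.

3. Your samples landed mid-curve, where quantification is most reliable and a small change in background matters least.

Use the numbers as they are, note "four washes after detection, all wells" in the run record, and go back to three for the plate that's incubating now. The things that matter more at that step are washing evenly, not letting the wells dry out, avoiding bubbles in the read buffer, and keeping the time between adding it and reading consistent.

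When you compare the preps, I'd treat those within about 20% of each other as roughly the same, assuming similar total protein went in. The signal also depends on aggregate size and how exposed the epitopes are, so if one prep stands out, check its concentration and sonication history first.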